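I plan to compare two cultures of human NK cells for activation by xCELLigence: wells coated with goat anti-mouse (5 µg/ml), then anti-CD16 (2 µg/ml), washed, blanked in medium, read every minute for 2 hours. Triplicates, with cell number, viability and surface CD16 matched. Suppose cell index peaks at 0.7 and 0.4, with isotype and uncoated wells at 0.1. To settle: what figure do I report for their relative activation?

Report about a twofold difference in peak CD16-induced response. Subtracting the 0.1 background leaves 0.6 and 0.3 cell index units, so the second culture gives 50% of the response of the first. The raw ratio of 1.75 understates the difference because both readings include background.

Could the antibody raise impedance just by holding cells on the electrodes? To distort the ratio, passive capture would have to supply a substantial part of the signal. Impedance depends mainly on how much electrode is covered by closely apposed membrane, and a small, round lymphocyte covers very little, even when tethered. Cells also settle onto the electrodes in the control wells, which read only 0.1. A rise to several times that level is what you expect when CD16 signalling drives actin rearrangement and the cells flatten. With cell number, viability and surface CD16 matched, capture should also be similar in both cultures, so it cannot reasonably explain the gap. Any small shared contribution would make twofold slightly conservative.

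For the report, take the peak of each well, subtract that culture's isotype mean at the same time point, and give the triplicate mean and standard deviation alongside the traces. The triplicates describe technical precision for these two cultures. Suitable wording is: "CD16-induced activation, measured as background-corrected peak cell index, was approximately twofold higher in the first culture (0.6 versus 0.3)."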